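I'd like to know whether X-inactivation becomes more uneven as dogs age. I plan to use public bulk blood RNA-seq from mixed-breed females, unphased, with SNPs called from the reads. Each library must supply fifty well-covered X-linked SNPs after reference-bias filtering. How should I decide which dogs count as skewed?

Sparse coverage is the usual fear, but fifty good SNPs comfortably exceeds the ten needed. Think instead about comparing groups through an indirect signal: anything else that enlarges it gets credited to your variable. In brain slices, neurons that have switched on Fos give less calcium signal per spike, for unknown reasons, so their neighbours can seem busier at equal firing.

Your extra contributor is imbalance outside X-inactivation, which some public dog samples show on autosomes, possibly through pooling or contamination. If those cluster among older dogs, you'll see a false ageing effect.

A precise imbalance spanning the X isn't enough to call a dog skewed. Call, filter and fit the two autosomes closest to it in size, exactly as for the X. Drop the sample if even one has a folded estimate of 0.60 or above. Among the remainder, count X estimates of at least 0.60 as skewed.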